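Antibody added to living endothelial cells is meant to mark where a secreted protein emerges. It also traps that protein. Combined with an actin-disrupting drug, it makes secretory granules fuse with one another far more often, probably by stalling membrane retrieval.

Paired pipettes are meant to detect connections between neurons in rat brain slices. They can miss most of them despite clean recordings, possibly because spilled pipette solution suppresses transmission. Both tools may alter the working parts they examine.

**Exercise.**

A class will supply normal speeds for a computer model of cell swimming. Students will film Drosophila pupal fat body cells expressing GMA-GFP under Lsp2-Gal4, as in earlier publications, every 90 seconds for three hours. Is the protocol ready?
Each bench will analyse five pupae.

**Solution.** Not yet, since every measured cell carries a probe on its propulsive machinery, and any interference will pass for normal behaviour. GMA-GFP stands where the antibody and pipette solution stood, and tidy images reassure no more than clean recordings. The model would probably be tuned too slow.

Switch to LifeAct-GFP, which does not significantly change speed in these cells. Utrophin-GFP slows them and visibly distorts actin. GMA-GFP alters speed without those distortions, so appearance and publication history cannot validate it. Before the class, track nuclear mCherry with and without LifeAct-GFP in about 20 pupae each, estimate the speed difference with a confidence interval, and confirm normal actin waves.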